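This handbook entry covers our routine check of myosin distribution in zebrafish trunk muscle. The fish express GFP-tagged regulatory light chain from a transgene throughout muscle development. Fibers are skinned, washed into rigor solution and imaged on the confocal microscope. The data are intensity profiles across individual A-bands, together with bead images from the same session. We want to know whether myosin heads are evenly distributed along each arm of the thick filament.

These profiles come from light chains incorporated in living muscle. Preferential labeling outside overlap can arise when protein is exchanged into a crowded rigor lattice, although findings differ between labs and need checking in such preparations. Our tag is genetically encoded and already in place before rigor, so the usual analysis applies.

1. Subtract background, because it adds signal unrelated to myosin.
2. Blur a uniform filament model, including its bare zone, with the bead profile, because optics dim the edges.
3. Scale it and compare it with the data, because agreement supports evenly distributed heads.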